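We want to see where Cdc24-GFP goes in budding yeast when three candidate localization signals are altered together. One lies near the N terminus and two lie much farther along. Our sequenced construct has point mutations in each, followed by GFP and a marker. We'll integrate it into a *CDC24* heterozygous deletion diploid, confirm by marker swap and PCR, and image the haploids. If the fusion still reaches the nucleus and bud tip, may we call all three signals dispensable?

Only after sequencing the whole allele from the genomic DNA of each haploid you image and comparing it with your construct. Integrating dispersed *CDC24* substitutions this way can give haploids with the correct marker and PCR band that are wild type at one or both of the two most 5′ sites, while downstream changes remain. That is known for one phosphorylation-site fragment design, and isn't established for yours. Fluorescence won't settle it, because a fusion with an intact N-terminal signal would glow too.

Why would sites disappear? The cause is unknown. Repair or recombination using the wild-type chromosome is one possibility, and crossovers in coding sequence left at the deleted locus are another. You need the same sequencing whichever explanation applies.

If a signal repeatedly comes back unaltered, you can introduce the complete fusion on a centromeric plasmid, sporulate, and choose haploids with both deletion and plasmid. Sequence these as well, and compare them with wild-type Cdc24-GFP on that vector, because copy number is no longer fixed. Score localization in cells confirmed to carry all three altered signals.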